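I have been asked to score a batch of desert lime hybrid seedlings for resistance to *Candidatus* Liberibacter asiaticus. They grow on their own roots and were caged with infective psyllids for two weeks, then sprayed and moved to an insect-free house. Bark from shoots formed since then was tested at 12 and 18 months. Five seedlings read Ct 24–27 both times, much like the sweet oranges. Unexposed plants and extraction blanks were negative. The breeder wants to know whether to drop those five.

My first question is whether anything other than infection of the seedling could keep putting bacterial DNA in its bark. That can happen when a scion sits on an infected rootstock or still carries an inoculum graft. The attached tissue probably feeds bacteria into the stem, which can then read strongly positive although the leaves stay negative and the budwood transmits nothing. With such plants, I would wait for leaf, regrowth, and transmission results.

These seedlings have their own roots, and their only inoculum came from psyllids that are long gone. The sampled shoots did not even exist during feeding. Leftover inoculum could not plausibly hold new tissue at sweet orange levels on two dates six months apart, so the bacteria must have multiplied in the seedlings. The negative blanks and unexposed plants argue against contamination.

I will read the bark results in the ordinary way, score all five as susceptible, and recommend dropping them. There is no reason to hold this decision for two years of transmission grafts.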